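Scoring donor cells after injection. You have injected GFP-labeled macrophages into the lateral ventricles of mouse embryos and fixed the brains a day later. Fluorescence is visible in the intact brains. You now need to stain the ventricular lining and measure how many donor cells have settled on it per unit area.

Cryosectioning onto slides is the routine choice, but exposed cells can come loose, so settled donors vanish or appear to float. Instead, vibratome the unopened, agarose-embedded brain at about 500 µm. Before any avoidable rinse, drip fresh agarose over each slice to secure the newly exposed cells. Let it set under a coverslip, lift the glass, and immunostain through the gel. Count per lining area, away from cut faces. This is unvalidated for injected cells, so compare GFP positions before and after staining.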